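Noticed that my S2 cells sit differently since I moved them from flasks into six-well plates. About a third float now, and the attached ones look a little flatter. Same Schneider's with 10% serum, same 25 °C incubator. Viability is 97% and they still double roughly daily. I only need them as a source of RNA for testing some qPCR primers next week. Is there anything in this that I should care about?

No, this is normal for S2 cells. They are only loosely adherent, and the proportion that floats changes with density, handling and the surface they are on. Plates and flasks often differ a little in their surface treatment, which could easily explain the flatter look. With 97% viability and daily doubling, yours are healthy and fine for testing primers.

When you harvest, pipette the attached cells into their own medium so that you keep the floaters too. Spin at about 300 g for five minutes, remove the medium and lyse the pellet. One well containing 2 to 5 million cells should give plenty of RNA. Until then, split them as usual, roughly 1:5 every three days, and keep the plate in a box with damp tissue if the incubator is dry, since plates lose water faster than flasks.

It is worth checking in the FlyBase cell line expression data that S2 cells express your targets, because a silent gene will make good primers look bad. For any that are absent, use cDNA from embryos or whole flies.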